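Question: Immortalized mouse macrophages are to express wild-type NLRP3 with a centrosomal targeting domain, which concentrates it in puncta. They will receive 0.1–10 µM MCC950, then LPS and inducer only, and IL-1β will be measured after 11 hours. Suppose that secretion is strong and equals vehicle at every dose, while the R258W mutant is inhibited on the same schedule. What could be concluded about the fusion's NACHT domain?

Model answer: The fusion is activated by forced proximity. This may shift a protein away from the conformation that an inhibitor preserves, so a domain can escape a drug and remain essential.

MCC950 preserves closed NACHT, which centrosomal packing probably loosens. R258W shows that the drug is active, but has no scaffold, so it cannot justify calling the fusion NACHT-independent.

Only resistance has been shown. Scaffold-driven clustering can produce it in wild-type NLRP3, despite pretreatment, without bypassing NACHT. To decide, titrate CY-09 (1.5–6 µM) and oridonin (0.5–2.5 µM), using doses that spare a trimerized pyrin domain, and make a Walker A mutant. Suppression together with a need for ATP binding indicates signalling through NACHT. If neither is found, suspect that the tag merely brings pyrin domains together.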